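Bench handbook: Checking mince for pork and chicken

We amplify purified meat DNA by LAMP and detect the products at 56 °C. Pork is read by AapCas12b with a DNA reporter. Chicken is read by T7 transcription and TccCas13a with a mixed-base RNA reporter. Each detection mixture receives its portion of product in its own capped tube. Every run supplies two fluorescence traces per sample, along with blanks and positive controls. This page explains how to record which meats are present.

1. Confirm the tube layout. When the enzymes share a reaction, activated AapCas12b can cleave the mixed-base RNA reporter and imitate a chicken signal. Experience varies between labs, so a shared reaction would need checking with pork target alone. Here the enzyme never touches that reporter, and no extra test is needed.
2. Inspect the blanks and positive controls, because they reveal contamination and failed reagents.
3. Score each tube against its usual threshold. Record both meats when both tubes are positive, since each signal arises independently.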